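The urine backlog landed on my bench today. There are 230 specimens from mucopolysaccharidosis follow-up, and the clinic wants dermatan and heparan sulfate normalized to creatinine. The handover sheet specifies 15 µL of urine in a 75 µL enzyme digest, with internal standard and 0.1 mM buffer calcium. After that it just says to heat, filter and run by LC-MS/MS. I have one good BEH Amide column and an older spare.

I need that good column to last, and nothing on the sheet deals with calcium. It will survive heating and go straight through the filter. If resolution slips, I could integrate neighboring isomers together and overreport patients.

The buffer isn't even my main source. Urine at 5 mM would make the total 0.1 + 5 × 15/75 = 1.1 mM. I'll therefore bring every tube, including calibrators and blanks, to 2.5 mM EDTA with 5 µL of 40 mM stock, waiting until the enzymes are done. For concentrated urines, I'll check that calcium plus magnesium stays below that.

Then I can cap, heat for 10 minutes at 95 °C, pellet for 5 minutes at 3,400 × g, filter, and mix half and half with acetonitrile in glass. I must order 30 kDa regenerated cellulose, since polyethersulfone or polypropylene plates could fill my spectra with PEG-like peaks.

I'm relying on thin evidence and a presumed mechanism, and urine needs separate validation. I'll test suppression on the spare and watch isomer spacing in pooled urine throughout.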